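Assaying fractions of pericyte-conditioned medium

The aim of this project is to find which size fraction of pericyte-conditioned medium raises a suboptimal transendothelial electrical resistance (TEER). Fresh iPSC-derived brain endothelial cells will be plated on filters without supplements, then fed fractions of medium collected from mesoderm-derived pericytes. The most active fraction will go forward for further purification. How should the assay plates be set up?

Leaving out the ROCK inhibitor Y-27632 lowers peak TEER by about half, which misleads when a pericyte gain is presented as improvement of an already sound barrier. This project sets out to raise a weak one. Unsupplemented plating suits that goal whether the active material repairs cells or induces tightening.

1. Plate one cell pool on collagen IV/fibronectin and leave the test filters inhibitor-free, because these are the monolayers that respond to conditioned medium.

2. Give a few reference monocultures 10 µM Y-27632 for the first 24 hours. They show the level that counts as full recovery.

3. Apply the fractions after the first day, matched for the volume of starting medium, so that their activities can be compared.

4. Include whole conditioned medium to confirm that the batch is active, and identically fractionated unconditioned medium to control for processing.

5. Follow TEER daily through the week, so that a late peak is not missed.

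Proceed with the planned plating, and purify the fraction that most consistently outperforms its unconditioned counterpart.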